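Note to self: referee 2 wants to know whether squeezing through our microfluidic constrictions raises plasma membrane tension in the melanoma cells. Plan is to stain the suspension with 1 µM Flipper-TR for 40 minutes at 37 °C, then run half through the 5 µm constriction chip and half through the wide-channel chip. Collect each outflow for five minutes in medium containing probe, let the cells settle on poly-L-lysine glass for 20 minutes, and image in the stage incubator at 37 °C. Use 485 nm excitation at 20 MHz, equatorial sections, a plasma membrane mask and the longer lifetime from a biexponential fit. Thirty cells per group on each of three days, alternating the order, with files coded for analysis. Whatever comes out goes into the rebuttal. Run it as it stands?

The optical settings hold up. A 20 MHz repetition rate leaves 50 ns for a decay with a typical lifetime of 4 to 6 ns, and the longer component within a membrane mask is the standard readout. Longer staining gives more photons but more internalised probe, which the mask largely excludes. Probe in the collection medium prevents washout, and the wide channel controls for handling.

The settling time is harder to satisfy. A long wait gives still, attached cells but lets them recover, while a short one preserves the mechanical state but leaves them moving. Here, imaging begins 20 to 25 minutes after the squeeze. Membrane tension typically relaxes over seconds to a few minutes as cells regain their shape and membrane reservoirs and trafficking adjust, so this delay lies well on the side of recovery. Attachment to poly-L-lysine may also impose its own tension on both groups.

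A null result could therefore conceal a large rise during transit. A positive result would be ambiguous too, since Flipper-TR senses lipid packing and a lasting shift could reflect altered composition or repair. Coding and replication cannot fix either problem, and the result is going to the referee regardless. Shortening the settling would not be enough, because collection alone takes five minutes.

Measuring inside the chip removes the delay. Fast transit yields too few photons, while prolonged trapping allows adaptation, so cells should be slowed only for the few seconds needed to record a decay.

The plan should not run as it stands, and confidence in that judgement is high, although the size of any tension change remains unknown. Keep the staining, replication and coding, but image on the chip at 37 °C, comparing cells just upstream and within the constriction against the wide-channel control. First check one stained, cell-free chip, since probe adsorbed to the walls could contaminate the membrane signal.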